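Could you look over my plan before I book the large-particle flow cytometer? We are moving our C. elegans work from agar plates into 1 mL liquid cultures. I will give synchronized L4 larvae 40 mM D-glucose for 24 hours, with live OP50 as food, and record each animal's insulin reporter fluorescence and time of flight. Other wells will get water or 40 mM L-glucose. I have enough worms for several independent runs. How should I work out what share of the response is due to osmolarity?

The most useful change is to add 40 mM sorbitol wells to every run, including the first. Your L-glucose wells test whether metabolism is needed. However, L-glucose is as chemically reactive as D-glucose and can itself shift an insulin reporter. If the two gave equal signals, your present layout could not distinguish osmotic stress from an action of glucose. Sorbitol is nonreducing, which lets you separate them.

1. Prepare 1 M stocks of all three solutes. Add 40 µL of stock, or water, to 960 µL of culture. Keep worm and food densities equal, and expose all four groups together.

2. Read the wells in random order with fixed detector settings and gates. Use time of flight to check for differences in body size. Average within wells, and use independent runs as your replicates.

3. Call the means W for water, S for sorbitol, and L and D for the glucoses. Calculate D − W = (S − W) + (L − S) + (D − L), with a confidence interval for each term. Provided the effects add, the three terms represent osmolarity, a nonosmotic action of either glucose, and an action of D-glucose alone.

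4. Test both glucoses directly against sorbitol. Merely failing to detect a difference between sorbitol and water is weak evidence.

5. Read the four groups together. Similar changes with all three solutes point to osmolarity. Changes with both glucoses but not sorbitol point to glucose acting without being metabolized. A change confined to D-glucose suggests metabolism or stereospecific recognition.

6. Repeat all four conditions with killed OP50, since live bacteria can consume both D-glucose and sorbitol. If the sorbitol result is unclear, include an unrelated osmolyte at matched osmolarity.

This design assumes that sorbitol imposes a comparable osmotic load, and it will not reveal a mechanism. The evidence for L-glucose activity is also narrow, and some phenotypes show none, so let your own L − S interval decide the matter for this reporter.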